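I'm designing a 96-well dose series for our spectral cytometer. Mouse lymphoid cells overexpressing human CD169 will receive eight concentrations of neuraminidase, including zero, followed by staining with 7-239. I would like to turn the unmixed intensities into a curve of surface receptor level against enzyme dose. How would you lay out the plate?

Each well's signal comes from bound antibody, which depends on both receptor number and ease of binding. Sialic acids hinder 7-239 on these cells, so removing more of them can draw a rising curve with no added CD169, on any cytometer.

Split every dose into separate wells for 7-239 and clone 7D2, which digestion lifts only slightly. Add a MAL-II lectin well to follow sialic acid loss. Divide each background-corrected signal by its own zero-dose value, and use the 7D2 curve as your approximate measure of receptor level.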